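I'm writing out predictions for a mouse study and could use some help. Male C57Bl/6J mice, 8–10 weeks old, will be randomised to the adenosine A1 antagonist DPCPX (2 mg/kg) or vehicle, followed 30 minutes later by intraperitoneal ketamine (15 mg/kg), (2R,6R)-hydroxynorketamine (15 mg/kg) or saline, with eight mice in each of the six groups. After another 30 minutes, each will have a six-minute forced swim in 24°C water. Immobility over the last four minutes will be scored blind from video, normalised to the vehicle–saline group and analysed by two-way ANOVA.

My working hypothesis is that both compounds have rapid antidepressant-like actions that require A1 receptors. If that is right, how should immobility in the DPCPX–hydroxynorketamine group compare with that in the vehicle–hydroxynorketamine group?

Antidepressant-like drugs reduce floating in the forced swim, so blocking a receptor they require should restore it. Stimulation or sedation can also shift immobility, but hydroxynorketamine has little motor effect at this dose, A1 blockade tends towards arousal, which would oppose your predicted difference, and the DPCPX–saline group will show any shift from the antagonist alone.

If your hypothesis is right, immobility should be higher in the DPCPX–hydroxynorketamine group than in the vehicle–hydroxynorketamine group. The latter should fall below 100% of vehicle–saline, while the former should stay near the DPCPX–saline level, about 100% if DPCPX alone is inactive. In the ANOVA, this corresponds to a pretreatment-by-treatment interaction.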